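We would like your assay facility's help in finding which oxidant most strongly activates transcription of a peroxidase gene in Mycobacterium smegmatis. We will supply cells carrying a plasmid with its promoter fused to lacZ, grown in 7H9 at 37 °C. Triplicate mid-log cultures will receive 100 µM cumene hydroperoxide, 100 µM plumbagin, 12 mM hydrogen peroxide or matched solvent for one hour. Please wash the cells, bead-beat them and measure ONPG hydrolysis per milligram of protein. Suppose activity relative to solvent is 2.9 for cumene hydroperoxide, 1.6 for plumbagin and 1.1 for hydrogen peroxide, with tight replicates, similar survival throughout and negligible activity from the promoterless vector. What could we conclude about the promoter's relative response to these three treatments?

Your three ratios describe how much working beta-galactosidase is present per milligram of protein after an hour. To raise that number, a cell must transcribe the fusion, translate the message, assemble the enzyme and keep it active, all while exposed to the oxidant.

Several possible distractions look minor. The promoterless control argues against background hydrolysis or vector readthrough, and matched solvents cover vehicle effects. Washing should remove most residual oxidant and plumbagin colour before the assay. Tight replicates make erratic bead-beating unlikely, and protein normalisation largely handles differences in lysis.

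The doses concern me more, because hydrogen peroxide is present at 120 times the concentration of the others. At 12 mM it could stall translation or damage the reporter for much of the hour. The promoter might then fire strongly while little new active enzyme appears, and the stable enzyme made before treatment would hold the ratio near one. An unresponsive promoter would give you the same result.

Similar survival does not separate those explanations, since cells can suspend protein synthesis, recover on a plate and form colonies. Nor does the cumene hydroperoxide result help, because it shows only that the reporter works under that treatment. Catalase may clear the peroxide quickly, but we cannot assume that protein synthesis resumes in time. Plumbagin could also suppress reporter production to some degree.

I would conclude that cumene hydroperoxide gives the most reporter activity at these doses, and that it and plumbagin probably induce the promoter, while leaving the transcriptional ranking open. To settle it, we should measure the peroxidase transcript by RT-qPCR under the same treatments, sampling at about ten minutes as well as one hour and normalising to 16S rRNA. I am confident that the enzyme data cannot establish hydrogen peroxide as the weakest inducer, although masking remains a risk I have inferred, and the RNA could still confirm your original order.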